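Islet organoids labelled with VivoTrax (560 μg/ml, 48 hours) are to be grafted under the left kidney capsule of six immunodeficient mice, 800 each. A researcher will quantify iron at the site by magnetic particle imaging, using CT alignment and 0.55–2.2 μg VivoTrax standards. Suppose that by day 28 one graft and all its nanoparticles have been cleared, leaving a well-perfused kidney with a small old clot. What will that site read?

I'll start with the iron in the dish. Most of the VivoTrax stays in the medium and is washed away, and only the portion inside or stuck to the organoids reaches the kidney. From there it can remain in graft cells, pass to macrophages, leave through lymph or blood, or dissolve in lysosomes. In this mouse all the particles have gone, so any label-derived iron left locally would have joined ordinary stores such as ferritin.

Could that iron, or the mouse's own, register? A perfused kidney holds plenty of hemoglobin, and an old clot contains hemosiderin. Together they could easily contain more iron than my 0.55–2.2 μg standards. But the scanner detects the nonlinear magnetization of superparamagnetic cores in an oscillating field. Hemoglobin is diamagnetic or paramagnetic, while ferritin and hemosiderin respond weakly and almost linearly at these fields and body temperature. To mimic even the lowest standard, tens of micrograms of native iron would need around a percent of the tracer's response per microgram, and I expect far less. The clot might darken an MRI image, but it should be silent here.

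Next I follow the particles that left. Some may be intact in the liver or spleen, and the spleen is close to the left kidney. Could their signal blur into my region? That would require a sizeable deposit within a few millimeters. With only a graft's worth of label, dispersed and partly degraded over four weeks, I expect little spillover, and CT alignment should reveal an off-site source. Finally, the calibration converts whatever signal remains into micrograms, so noise can produce a small nonzero number.

I expect the site to read essentially zero, indistinguishable from background and well below the 0.55 μg standard. I would report it as no detectable tracer, despite the blood and the clot.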